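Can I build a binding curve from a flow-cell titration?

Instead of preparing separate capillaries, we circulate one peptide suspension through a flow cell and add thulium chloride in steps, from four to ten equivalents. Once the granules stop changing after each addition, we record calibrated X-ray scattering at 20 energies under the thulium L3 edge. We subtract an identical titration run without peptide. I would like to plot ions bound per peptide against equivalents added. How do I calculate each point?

Resonant scattering reports where thulium is concentrated, regardless of whether it is attached to peptide. That is equally true in a flow cell. Your blank titration cannot remove salt gathered inside granules, so a single-composition sphere could turn salt uptake into apparent binding, up to roughly ten times the real amount.

At each addition, extract the three terms of I = I_S + 2f′I_C + (f′² + f″²)I_R. Then let lognormal spheres hold water, peptide·Tmₓ (1) and an independent TmCl₃ phase (2).

Convert each solute's volume fraction, density and formula mass into nᵢ = φᵢdᵢN_A/Mᵢ. Total thulium is m = xn₁ + n₂, and contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³), where Z counts electrons per formula. Match the three terms jointly to Δρ²P, Δρ·m·P and m²P, with P the sphere population's intensity at unit contrast. Let the salt fraction change between additions, and plot only x.

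Scan chi-squared along x with realistic density and fraction limits, since the phases can trade metal. The approach is only lightly tested, so withdraw aliquots and assay washed pellets by ICP-OES and ultraviolet absorbance. Trust those wherever the minimum is shallow.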